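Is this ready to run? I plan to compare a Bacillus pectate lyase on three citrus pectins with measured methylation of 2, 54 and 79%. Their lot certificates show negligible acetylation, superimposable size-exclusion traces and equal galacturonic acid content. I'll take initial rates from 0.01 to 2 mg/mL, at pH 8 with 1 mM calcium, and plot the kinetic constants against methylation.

Best answer: You are attributing differences between whole products to one property. That goes wrong when another property also lifts the signal and is unevenly shared among them. With commercial pectins the usual suspect is chain length. Shorter products are often cleaved faster, and size can predict rate better than methylation, so a fragmented high-ester product can mimic a preference.

For that to happen, though, the sizes must differ, and your traces coincide. However sensitive your enzyme is to length, it meets the same lengths in all three, so you need neither a larger panel nor a size adjustment.

Go ahead. Methylation often changes Km more than Vmax, making preference depend on concentration, and your series already covers that. Fit each curve and plot Km and Vmax/Km against methylation as planned.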